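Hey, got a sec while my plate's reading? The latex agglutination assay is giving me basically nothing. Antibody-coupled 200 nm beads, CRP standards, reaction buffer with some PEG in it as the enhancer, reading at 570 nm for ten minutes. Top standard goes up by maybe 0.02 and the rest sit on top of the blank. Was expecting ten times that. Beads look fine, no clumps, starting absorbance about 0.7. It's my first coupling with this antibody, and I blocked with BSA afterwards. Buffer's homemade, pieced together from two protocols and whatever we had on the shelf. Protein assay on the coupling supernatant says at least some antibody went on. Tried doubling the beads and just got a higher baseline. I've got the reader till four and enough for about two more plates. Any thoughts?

My first bet is too little PEG, or chains too short. Check the bottle, then try PEG 6000 or 8000 at 0, 1, 2, 3 and 4% final, each with blank, middle and top standards. Keep the original bead amount and read immediately, since a fast rise is easily missed. Pick the best response with a flat blank.

On that same plate, check these too:

- Excess CRP suppresses agglutination, so include tenfold and hundredfold dilutions of your middle standard.
- A single monoclonal may bridge poorly or need calcium. Try EDTA-free Tris saline, pH 7.5, with 2 mM calcium chloride.
- Antibody loading may be low. If anti-species IgG doesn't clump the beads, suspect the coupling.

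Use the last plate for a full curve. If nothing responds, save it and recouple with more antibody, preferably polyclonal.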